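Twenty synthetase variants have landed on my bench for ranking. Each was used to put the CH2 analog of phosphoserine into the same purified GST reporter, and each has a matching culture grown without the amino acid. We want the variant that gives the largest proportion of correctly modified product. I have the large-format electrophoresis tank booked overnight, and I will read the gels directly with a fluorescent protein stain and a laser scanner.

The usual approach would be to run Phos-tag gels until phosphoserine and serine are well apart, but that could disperse the analog band and make my best variant look mediocre. The weak binding predicted from pKa is a poor guide here. The analog can lag far behind both forms before they have separated from each other, and a bigger tank gives me no reason to wait for them.

I will swap the overnight booking for a daytime pilot with serine, phosphoserine and analog GST standards. Little is known about how the spacing carries between gel systems, so I will find the briefest run that isolates a crisp analog band here, leaving the other two superimposed.

Then I will run every variant beside its unsupplemented partner and scan the full lane length. My ranking will use upper / (upper + lower), counting only an upper band that tracks the analog standard and needs the supplement. The leaders must also give a single band on ordinary SDS-PAGE and show the right residue by tandem mass spectrometry.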